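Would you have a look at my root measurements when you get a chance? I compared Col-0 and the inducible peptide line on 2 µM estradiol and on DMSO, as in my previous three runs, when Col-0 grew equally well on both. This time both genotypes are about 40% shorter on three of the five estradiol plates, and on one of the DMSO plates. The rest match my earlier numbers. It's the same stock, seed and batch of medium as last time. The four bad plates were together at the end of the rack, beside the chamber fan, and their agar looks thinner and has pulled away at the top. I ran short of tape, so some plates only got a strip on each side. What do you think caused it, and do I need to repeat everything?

Those four plates almost certainly dried out. Thin, shrunken agar beside the fan points to water loss, probably helped by incomplete taping, which concentrates the medium and slows roots. Both genotypes and a DMSO plate were affected, so neither estradiol nor the peptide explains it.

You don't need to repeat everything. Exclude all four plates on the agar's condition, photograph them and record why. Analyse the rest alongside your earlier runs, using plate means and treating run as a block. Only two estradiol plates remain, so repeat this run, with DMSO controls, only if it must stand alone.

Next time, pour equal volumes, tape all the way round, and randomise positions away from the fan.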